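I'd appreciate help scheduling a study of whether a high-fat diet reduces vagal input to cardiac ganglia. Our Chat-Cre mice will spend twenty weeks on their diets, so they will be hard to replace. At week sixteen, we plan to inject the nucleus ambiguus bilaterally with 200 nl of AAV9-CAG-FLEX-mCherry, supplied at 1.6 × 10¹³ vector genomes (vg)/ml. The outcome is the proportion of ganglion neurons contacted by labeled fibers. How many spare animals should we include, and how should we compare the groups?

Settle the viral dose before budgeting for spares. AAV in the ventrolateral medulla can cause sudden toxicity two to three weeks after an uneventful operation, which falls just before your collection date. If one diet group were more vulnerable, you would end up comparing selected survivors, and extra mice would not remove that bias.

1. Make a tenfold dilution, such as 3 µl of stock in 27 µl of cold sterile PBS, giving 1.6 × 10¹² vg/ml. This is the most important change. Titers of 1–2 × 10¹² have been reported to avoid the illness while still labeling cardiac axons.

2. Deliver 50 nl at each of three levels of the right nucleus, separated rostrocaudally by about 300 µm, to cover the dispersed cardiac neurons. Hold the pipette still for five minutes after each delivery.

3. Calculate vg as titer × volume in nl × 10⁻⁶. Each mouse now receives 2.4 × 10⁸, whereas your draft gives 3.2 × 10⁹ on each side.

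4. Pilot this lot for four weeks in mice on both diets. Define humane endpoints beforehand and assess weight, respiration and activity daily, particularly after the first week. Reduce the dose if there is delayed decline. There are no reliable incidence figures or established safe limits, so let the pilot and your usual targeting failures guide the number of spares.

5. Perfuse both groups four weeks after injection. Immunostain sections for mCherry and PGP9.5, and suppress autofluorescence with 0.1% Sudan Black. Check in the pilot that contacts can be scored, and address weak signal through detection first.

6. Verify mCherry in ChAT-positive ambiguus neurons and its absence in Cre-negative controls. Exclude injections that spread to the dorsal motor nucleus of the vagus, since it also supplies the heart.

Then score the sections blind, treating each mouse as one replicate. Count labeled ambiguus neurons too, so that uneven transduction is not mistaken for lost innervation.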